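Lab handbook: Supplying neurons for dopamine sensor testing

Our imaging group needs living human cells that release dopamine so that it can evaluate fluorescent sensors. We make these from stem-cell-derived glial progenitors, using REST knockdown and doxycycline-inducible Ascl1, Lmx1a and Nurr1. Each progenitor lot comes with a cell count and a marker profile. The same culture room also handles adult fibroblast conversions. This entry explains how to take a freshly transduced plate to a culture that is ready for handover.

1. Prepare Neurobasal with B27, and add no CHIR99021, SB431542, LDN193189, Noggin or valproate. Conversion to tyrosine hydroxylase (TH)-positive neurons is about an order of magnitude better than in the familiar NDiff227 with that cocktail. Replace the base too, because NDiff227 itself performs poorly. Even several days of CHIR99021 will cost you TH cells.

2. Start 2 µg/mL doxycycline in glial medium one day after transduction. Include it at every feed to keep the factors expressed.

3. Change to the prepared medium on day 3. For trophic support, supply 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. These doses are customary and may not be optimal.

4. Qualify each new line in independent batches. Cross B27/Neurobasal, N2/DMEM/Neurobasal and NDiff227 with full cocktail, cocktail lacking CHIR99021, and no cocktail. The recipe rests on little replication, and the best options could trade places.

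5. Score TH on day 14, both per well and among TAU-positive neurons. A poor medium can still give ordinary TAU counts, so those cannot qualify a plate.

6. Stain for DDC, and measure potassium-evoked dopamine release with established reporter cells around day 21. TH staining does not prove that the sensors will have anything to detect. Do not label the neurons mature, as pacemaker firing may still be missing on day 35.

7. Check Ki67 and GFAP before handover. Expect a mixed culture with roughly twice the dividing fraction found in standard medium. Stronger glial gene expression in bulk RNA therefore need not signal worse neurons.

8. Keep a separate bottle for adult fibroblasts, which yield far fewer neurons without the cocktail and benefit from CHIR99021. They also receive Lmx1b, Foxa2 and Otx2, and take 1:1 DMEM/F12:Neurobasal with N2 and the cocktail minus valproate. Do not substitute them in sensor tests, because their dopamine release may be undetectable.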